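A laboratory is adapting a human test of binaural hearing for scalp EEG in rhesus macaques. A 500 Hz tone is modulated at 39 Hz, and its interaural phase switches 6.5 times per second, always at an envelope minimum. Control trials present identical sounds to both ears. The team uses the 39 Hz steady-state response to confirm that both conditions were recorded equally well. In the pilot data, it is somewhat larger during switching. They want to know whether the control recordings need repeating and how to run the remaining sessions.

**Question 1. Does the smaller control response show that those recordings were worse?**

No. The response to switching is not sinusoidal, so it contains multiples of 6.5 Hz, and the sixth is exactly 39 Hz. An envelope response of amplitude A and a harmonic of amplitude H, with relative phase φ, combine to give sqrt(A² + H² + 2AH cos φ). A small harmonic thus shifts the peak by roughly H cos φ. Although an isolated phase change can briefly suppress the response, periodic switching can leave the measured peak modestly larger. Longer epochs cannot separate components at the same frequency.

**Question 2. How should the remaining sessions be designed?**

The most useful change is to modulate near 80 Hz. At 78 Hz, the coinciding harmonic is the twelfth, which should be much weaker, making the envelope response a safer quality check. The team should also interleave control trials with equally large phase jumps that are identical in both ears, so that monaural disruption is matched. These expectations rest on limited human evidence, and even the direction of the shift could differ in macaques. The team should confirm in its own spectra that the harmonics fade by 78 Hz.

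**Question 3. What should be done with the pilot data?**

Use epochs containing whole switching cycles, such as four seconds, which holds 26 switches. Average the complex spectra before taking magnitudes. Inspect every multiple of 6.5 Hz in both conditions, especially 32.5 and 45.5 Hz. Compare any switching-related peaks there with the difference between conditions at 39 Hz, rather than with the whole peak. Similar sizes make overlap plausible, though they do not prove it, because periodic modulation of the envelope response could also create those neighbors. Do not subtract magnitudes, since phase matters. If overlap is plausible, measure envelope encoding from the controls, and decide whether anything needs repeating from nonharmonic noise bins and artifact rejection rates.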